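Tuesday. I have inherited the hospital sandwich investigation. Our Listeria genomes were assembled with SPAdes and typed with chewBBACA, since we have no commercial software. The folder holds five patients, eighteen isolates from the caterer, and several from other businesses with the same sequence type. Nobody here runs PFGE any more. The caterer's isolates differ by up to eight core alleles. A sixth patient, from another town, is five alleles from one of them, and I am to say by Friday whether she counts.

Five sounds convincing, but the caterer's own isolates span eight. A stranger from the same lineage could easily sit within that range, whatever software counted the alleles. A cutoff would accept it, and UPGMA, with its equal-rate assumption, could attach it ahead of a real but divergent member.

So I need to know where she branches. My calls are assembly-based, which should serve. I will add a more distant isolate of this sequence type as the outgroup, drop missing loci pair by pair, and root a neighbor-joining tree on it. She counts provisionally only if she falls inside the clade holding the caterer's isolates and the linked patients.

That boundary may rest on a handful of loci, so I will confirm it with whole-genome MLST however tidy it looks, and open the reads at any disagreement. The evidence for this approach is slim and comes from other software. My check is whether businesses known to be unconnected land outside the clade. I also need her food history before I answer.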